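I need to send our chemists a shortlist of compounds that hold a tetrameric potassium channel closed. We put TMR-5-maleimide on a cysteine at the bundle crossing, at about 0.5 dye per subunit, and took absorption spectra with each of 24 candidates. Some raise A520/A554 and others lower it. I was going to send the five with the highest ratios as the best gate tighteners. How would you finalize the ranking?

Rank the compounds by how much extra depolarization they leave in heavily labeled channels relative to a sparse control. Your current shortlist could favor openers. The ratio measures dye stacking, and with such a short attachment, a shut, rigid gate may prevent the alignment that a looser one permits.

Prepare a second batch at 0.05 dye per subunit. For each candidate, vehicle, and known open and closed references, measure both batches through polarizers and compute r = (IVV − G·IVH)/(IVV + 2G·IVH), using G = IHV/IHH. Score each as r(sparse) − r(heavy). Close dyes pass energy among themselves and lose polarization, so larger scores suggest tighter gates.

Set aside any compound that shifts the sparse anisotropy, and require the same mean lifetime across batches and treatments. A quencher could raise r and disguise a useful hit. Advance those scoring like the closed reference, then confirm them functionally.

Your references will also show which way the absorbance ratio runs. The inverted response has little evidence behind it and may not apply at your site, so use the ratio only as a calibrated state indicator.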